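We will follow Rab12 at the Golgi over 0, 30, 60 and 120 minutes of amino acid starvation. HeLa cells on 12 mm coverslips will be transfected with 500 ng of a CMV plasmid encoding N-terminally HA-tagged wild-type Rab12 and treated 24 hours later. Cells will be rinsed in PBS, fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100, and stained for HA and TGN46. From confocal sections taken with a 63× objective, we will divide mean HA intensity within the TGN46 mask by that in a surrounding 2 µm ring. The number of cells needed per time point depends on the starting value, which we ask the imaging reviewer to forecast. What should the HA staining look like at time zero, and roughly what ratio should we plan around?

The tempting forecast is a crisp Golgi ribbon several times brighter than its surroundings, but that requires most of the tagged protein to reach those membranes. Newly made Rab12 is soluble and must bind Rab escort protein and be geranylgeranylated at its C terminus. The N-terminal HA tag leaves that site intact, so the tag is unlikely to prevent targeting. The amount expressed matters more. A CMV promoter and 500 ng of plasmid on a small coverslip will probably give substantial overexpression by 24 hours, which risks outrunning prenylation and activation. Even correctly modified wild-type protein cycles off membranes into a soluble complex with GDI.

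The fraction that does reach membranes has several destinations. Rab12 associates with recycling endosomes and lysosomes as well as the Golgi region, and many of these vesicles crowd around the TGN, where they will contribute to the ring as well as the mask.

Processing could sharpen the picture if it removed the soluble pool. However, a PBS rinse leaves cells intact, and paraformaldehyde crosslinks cytosolic protein before Triton is added, so that pool should largely remain and be stained. The same order of steps makes wholesale extraction of membrane-bound Rab12 unlikely. Confocal sectioning then removes much of the out-of-focus haze, but it cannot separate TGN membranes from the cytosol between them. Both regions therefore share a substantial signal, pulling the ratio toward one. Overlap of the ring with a dimmer nucleus could raise the value somewhat without reflecting any recruitment.

The most likely appearance at time zero is widespread cytoplasmic HA staining with fine puncta and modest perinuclear enrichment, only partly overlapping TGN46, with the Golgi hardest to distinguish in the brightest cells. The planning value should be about 1.3, with a plausible range of 1.0 to 1.7. These figures are a judgment, with fairly high confidence in weak enrichment and only moderate confidence in the exact number. Because the required cell count also depends on scatter, the variation between cells should be measured on one untreated coverslip before the sample size is fixed.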